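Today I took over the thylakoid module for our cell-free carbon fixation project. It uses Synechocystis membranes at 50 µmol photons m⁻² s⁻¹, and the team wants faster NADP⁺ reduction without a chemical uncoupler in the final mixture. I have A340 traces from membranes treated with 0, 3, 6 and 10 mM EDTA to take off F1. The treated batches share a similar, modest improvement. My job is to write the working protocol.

Before picking a dose, I have to consider what else EDTA removes. Phycobilisomes come off too, and at this intensity poorer light capture hides much of the uncoupling gain. They carry no chlorophyll, so our normalization misses the loss. The essential step is to restore them, which should roughly double the unstripped rate, whereas stripping alone adds about a third.

1. I will purify antennae first, in 0.8 M potassium phosphate, pH 7.0, at 20 °C. I will treat lysate with 2% Triton X-100 for 30 minutes, clarify it, and run a 0.25–2 M sucrose step gradient (150,000 × g, 16 hours), keeping the blue band between 0.75 and 1.0 M.

2. I will calculate phycocyanin as (A615 − 0.474 × A652)/5.34 and allophycocyanin as (A652 − 0.208 × A615)/5.09, both in mg/mL.

3. Membranes go into 10 mM sodium phosphate (pH 7.5), 5% sucrose, 5% betaine and 5 mM ascorbate at 20 µg chlorophyll/mL. They get 10 mM EDTA for one hour at 4 °C, then six 30-second sonications on ice at 50% duty.

4. Two washes follow (150,000 × g, one hour), with 10 mM MgCl₂ replacing EDTA from then on.

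5. I will reconstitute stripped and control membranes alike, using 5 µg chlorophyll with about 18 µg phycocyanin and 9 µg allophycocyanin per milliliter. After 20 dark minutes at room temperature, pelleting removes unbound antennae.

6. I will follow A340 at 30 °C against a dark control, with 5 µg chlorophyll/mL, 1 µM ferredoxin-NADP⁺ reductase, 2 mM NADP⁺ and 10 µM ferredoxin, since 20 µM inhibits.

Next I will increase the antennae until rates stop rising, and immunoblot for F1 and phycobiliproteins. My benchmarks are reconstituted, unstripped membranes with 2 mM ADP, with and without 5 µM FCCP. Falling well below the FCCP rate would suggest incomplete stripping or damage. Lower EDTA doses might also reach it, but I can only tell by reconstituting them too.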